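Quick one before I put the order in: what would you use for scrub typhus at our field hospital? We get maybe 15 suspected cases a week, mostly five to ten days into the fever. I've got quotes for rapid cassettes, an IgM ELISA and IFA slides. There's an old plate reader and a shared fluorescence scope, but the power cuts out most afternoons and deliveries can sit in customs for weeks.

I'd order the rapid cassettes, choosing an IgM-specific version. They need no power, give a result in about 15 to 20 minutes and suit two or three patients a day. Many store at up to 30°C, so they also have the best chance of surviving customs.

Before you sign, settle these points:

- Ask for independent performance data from your region, since brands vary widely. Avoid total-antibody tests, which pick up more past infections.
- Order about 500 for six months, covering 390 patients plus repeats and controls, and more if peak season is coming. Reorder with three months' stock left.
- Request at least a year's remaining shelf life and a temperature logger in the shipment, as customs sheds can exceed 30°C. Check each delivery with known positive and negative sera.
- Confirm that they accept fingerprick blood, so you won't need a centrifuge.

Expect some false negatives, especially around days five to seven while IgM is still rising. Clinicians should start doxycycline (azithromycin in pregnancy) on suspicion, and retest three to five days later if doubt remains. Look for an eschar in the armpits, groin and under the breasts. IgM can persist for months, so consider malaria, dengue, leptospirosis and typhoid even with a positive.

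The ELISA is generally more accurate, and would be better if you secure cold shipping and a backed-up fridge and can batch in the mornings, using a locally validated cutoff. I'd skip IFA, which needs an experienced reader and ideally paired sera. Instead, send some pairs taken two weeks apart to a reference laboratory to check your cassettes.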